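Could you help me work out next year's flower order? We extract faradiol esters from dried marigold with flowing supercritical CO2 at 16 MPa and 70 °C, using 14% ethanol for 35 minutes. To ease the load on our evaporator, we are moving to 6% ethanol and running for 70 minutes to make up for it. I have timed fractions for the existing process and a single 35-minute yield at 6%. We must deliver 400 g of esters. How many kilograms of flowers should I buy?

You have only one time point at 6% ethanol, and it cannot tell you whether that extraction is still rising or has already flattened. Your order depends on which is true.

It is tempting to borrow the final yield from the 14% curve and assume that less ethanol just gets there more slowly. But a weaker fluid can lower the plateau itself, which would leave you short of flowers. It can also keep extracting and nearly catch up. Evidence is mixed, so check your own material.

1. Run both ethanol levels in duplicate on one flower lot, collecting fractions at 10, 20, 35, 50, 70 and 90 minutes. The late fractions at 6% matter most.
2. Measure ester mass with a calibration that covers dilute fractions.
3. Plot cumulative yield Y, in mg per gram of flowers, against F = flow × time / flower mass. Do not scale the curves to their own endpoints, because that hides different plateaus.
4. Fit Y = A × (1 − exp(−kF)), giving each condition its own plateau A and rate constant k. Share A only if the curves converge.
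5. Multiply the 35-minute yield at 6% by that condition's own gain, Y(70 minutes) / Y(35 minutes). If it has flattened, expect only about a tenth more. If it is still rising, use the measured gain, which can be much larger.
6. Re-extract the 6% residue at 14%. A fresh release of esters shows that the flowers were not exhausted.

Since mg/g equals g/kg, order 400 / Y kilograms, using the 70-minute yield at 6%, then allow for downstream losses and lot variation. Confirm that production receives the same solvent per gram as the test.

If that order is too large, vary ethanol and temperature together, since heat can hurt at low ethanol. Alternatively, keep 14% and spare the evaporator by stopping when the curve flattens.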